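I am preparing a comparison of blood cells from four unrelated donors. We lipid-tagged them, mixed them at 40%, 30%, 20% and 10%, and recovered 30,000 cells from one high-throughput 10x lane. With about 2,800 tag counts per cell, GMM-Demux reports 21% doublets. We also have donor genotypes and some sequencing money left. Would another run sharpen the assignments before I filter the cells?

The number of true doublets is settled when the droplets form, and sequencing cannot change it. Your chip gives about 0.4% per 1,000 recovered cells, so D is 12%. Tags detect D × (1 − Σp²), where p is each donor's share. Your squared shares sum to 0.30, predicting 8.4%.

Your 21% probably includes many good cells. GMM-Demux, like HTODemux, can overcall doublets increasingly beyond an optimal depth. Save the money, since about 100 counts usually suffices unless tags are noisy.

Rerun the same barcodes with CellBouncer's demux_tags or deMULTIplex2. Score old and new calls for precision and recall against the consensus of several genotype demultiplexers, looking especially for supposed doublets with one genotype.

Support for the depth effect is still thin. Test it by running both callers on three random draws each of 0.1%, 2%, 10% and 50% of tag reads.

Finally, confirm that doublets have not fallen well below 8.4% and that unassigned cells have not multiplied. Default hashedDrops can withhold labels from singlets, while lowering its threshold or choosing hashSolo can retain real doublets.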